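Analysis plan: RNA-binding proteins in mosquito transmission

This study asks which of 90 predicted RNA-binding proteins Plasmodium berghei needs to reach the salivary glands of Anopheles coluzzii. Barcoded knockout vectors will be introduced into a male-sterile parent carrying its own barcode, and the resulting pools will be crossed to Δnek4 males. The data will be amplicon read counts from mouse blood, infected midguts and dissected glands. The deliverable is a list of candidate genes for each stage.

1. Choice of parent. We will use Δhap2. A mutation known for blocking male fertility may also act after fertilization, even when blood growth is normal. In Δnek4 crosses, the Δmap2 barcode is expected to be steady at 50% in blood but lower and highly variable in oocysts and gland sporozoites. Support for this is limited and gives no transferable effect size, so a pilot through to glands will precede the screen.

2. Sampling. Blood will be collected from day 5 after transfection, once selection has removed parasites without a target barcode, and will include the blood used for feeding. Midguts will be collected about 12 days after the feed, and glands at 21 days.

3. Acceptance of the parent. This decision governs all later analysis. For every replicate and stage, we will compute B/(B + T), where B is background reads and T is all target reads. With exactly one barcode of each kind per mutant, inheritance predicts 50%. Blood replicates will define ordinary scatter. A falling or erratic share in mosquitoes will lead us to replace the parent, and will not be written off as sequencing failure.

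4. Scale. Three pools of 30 mutants will each be fed to four replicates of about 50 mosquitoes, because each mosquito carries only around 20 oocysts. Mouse passages will be minimized, and mutants starting below about 1% will be flagged as unreliable.

5. Scoring. Each target's reads will be divided by T, and its midgut and gland frequencies compared with the matching fed blood. Using total reads would inflate every target if the background declined. Using T prevents this but leaves genetic interactions in place.

6. Validation. Known transmission-defective knockouts must be depleted. Pools will also be run in wild-type parasites to reveal background interactions in blood, and hits will be confirmed with clones.

7. Interpretation. Unchanged genes will not be called dispensable, because the paternal allele can rescue them. Normal midgut counts reflect DNA and do not establish that sporozoites formed.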